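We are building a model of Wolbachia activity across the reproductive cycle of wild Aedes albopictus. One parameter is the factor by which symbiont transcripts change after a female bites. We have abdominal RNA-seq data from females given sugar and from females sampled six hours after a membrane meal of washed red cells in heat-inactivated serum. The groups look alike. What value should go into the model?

Derive the parameter from what enters the gut. Let S, H and U be mean log abundances after sugar, heated and unheated meals. A bite delivers unheated plasma, so the model needs U − S. Your data give H − S, and

U − S = (H − S) + (U − H).

Entering a factor of one assumes that the last term is zero. However, blood components can remain active in the midgut for hours, and heating disables some. It can shift hundreds of host genes and erase an early rise in Wolbachia transcripts. Replicating H and S can never reveal U, so you must measure it.

1. Confirm that the colony carries Wolbachia.
2. To make heating the only difference, divide each donor's fresh serum or plasma. Hold half at 56°C for 30 minutes and leave half unheated.
3. Combine each 1:1 with the same washed cells. Record any anticoagulant, since EDTA inhibits complement, and check activity by hemolysis assay.
4. Feed both meals alongside sugar. Begin with at least four pools of five abdomens per group, adjusting to pilot variance. Collect at six hours and later.
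5. Deplete ribosomal RNA, because poly(A) selection loses bacterial transcripts, which may supply only about 0.1% of reads anyway. Abundance is symbiont reads ÷ host-mapped reads × 1,000,000.
6. Estimate all three differences with confidence intervals. With base-two logs, your parameter is 2^(U − S).
7. Verify by RT-qPCR using 2^−ΔCt, where ΔCt is groEL Ct minus the Ct of a stable host gene such as RP49. Add DNA qPCR to separate bacterial growth from increased transcription.

Evidence for the heating effect is limited to one naturally infected population at one time point, and complement is an unproven cause. Use your own estimate for each time you model.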